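It is easy to mistake fading duct markers for maturation when mouse pancreatic organoids are coaxed toward making digestive enzymes. Those markers fall even under continuous drug treatment that, for unknown reasons, blunts the enzyme genes. An early sign can look equally good on the way to success or failure.

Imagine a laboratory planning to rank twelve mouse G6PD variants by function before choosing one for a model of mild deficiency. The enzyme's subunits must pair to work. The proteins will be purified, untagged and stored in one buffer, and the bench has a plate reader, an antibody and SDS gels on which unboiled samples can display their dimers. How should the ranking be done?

The convenient readout again stops short of the outcome, and so can reward failures. Dimers, like fading duct markers, show that one step has occurred. Ranking by them might pass off a severe variant as mild.

Human G6PD gives specific grounds for suspicion. Loaded unboiled, without SDS or reductant, the healthy enzyme comes out about 70% monomer. Severe variants with impaired binding of a structural NADP+ molecule can survive as a slower, probably distorted dimer. Findings vary between laboratories, and the mouse protein needs its own validation.

Start, therefore, by measuring NADPH production per milligram. Alongside, run three independent gels with wild type, expressing each dimer-region band separately as a fraction of the lane's monomer and dimer signal. If excess slow dimer accompanies low activity, score it thereafter as a defect, leaving activity to separate the normal-looking variants.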